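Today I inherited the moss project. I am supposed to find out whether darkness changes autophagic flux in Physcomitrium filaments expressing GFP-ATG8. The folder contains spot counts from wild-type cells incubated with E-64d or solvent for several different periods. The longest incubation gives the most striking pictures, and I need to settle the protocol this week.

I can't tell from these pictures whether the late spots are autophagic or just drug-induced reporter clumps. I need the same construct in an atg5 knockout, run beside wild type in light and darkness. At each time I'll take drug minus solvent, since the knockout may have clumps already. Impaired vacuolar degradation with a repeatable wild-type gain gives my earliest time. The first shift in the knockout gives my latest. I'll choose one time between them and recheck the knockout there. If that means incomplete inhibition and duller pictures, I'll accept it.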